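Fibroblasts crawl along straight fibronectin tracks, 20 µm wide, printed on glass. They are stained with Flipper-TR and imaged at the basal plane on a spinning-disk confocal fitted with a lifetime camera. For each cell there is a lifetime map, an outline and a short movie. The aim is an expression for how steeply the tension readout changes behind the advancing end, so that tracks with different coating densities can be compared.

The usual estimate is edge lifetime minus interior lifetime. It can be positive with no protrusion at all, as the origin of the photons suggests.

Let d be distance from the edge. Behind a protrusion, basal lifetime falls roughly as a − G·d over 10 µm or more, totalling about 0.2 ns. Near the outline, the optical section also collects a fraction f(d) of its photons from unadhered membrane, which on glass reads higher by Δ ≈ 0.25 ns. Approximately, then:

τ(d) = a − G·d + f(d)·Δ

Subtracting an interior value at d₂, where f is negligible, from an edge value at d₁ gives:

τ(d₁) − τ(d₂) = G·(d₂ − d₁) + f(d₁)·Δ

The last term can rival the first. It probably explains the high-lifetime rim found even at retracting and actin-arrested edges. Because that rim fades within about 1–2 µm, the slope beyond it isolates G.

1. Assign front and rear sectors from edge motion in the movie.
2. Average lifetime in 0.5 µm bins of distance from the nearest edge, keeping sectors clear of the cell's sides.
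3. Find where the pooled rear profile flattens. Discard that width at both ends, starting with 2–3 µm.
4. Fit τ(d) = a − G·d to each front from the cutoff to about 10 µm, or less if pooled profiles level off. Use one window for all coatings.
5. Compare G, expecting roughly 0.01–0.02 ns/µm during persistent migration.

The window has not been benchmarked, so test the model's predictions. The rear slope should be near zero, and a cutoff 1 µm deeper should give nearly the same G. Actin arrest should remove the slope and spare the rim. In thin lamellipodia, f may stay above zero past the cutoff, so the separation remains approximate.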